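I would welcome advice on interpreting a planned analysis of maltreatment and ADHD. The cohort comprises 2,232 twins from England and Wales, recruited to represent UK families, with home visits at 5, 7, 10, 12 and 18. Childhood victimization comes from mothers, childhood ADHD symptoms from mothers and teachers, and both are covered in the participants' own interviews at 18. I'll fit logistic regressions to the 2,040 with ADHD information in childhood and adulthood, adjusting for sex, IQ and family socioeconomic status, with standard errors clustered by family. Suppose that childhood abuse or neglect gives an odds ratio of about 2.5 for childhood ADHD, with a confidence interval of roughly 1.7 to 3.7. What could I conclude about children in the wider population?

Your analysis keeps 2,040 of 2,232 children, about 91%, which is excellent retention to age 18. The missing 192 may well include more children with ADHD or from poorer families, but that alone would mainly lower prevalence estimates. To distort the odds ratio, loss must depend on the combination of maltreatment and ADHD, beyond what your covariates capture. With under 9% missing, that pattern would have to be extreme to produce an odds ratio of 2.5, so I would not expect attrition to alter your conclusion.

You could reasonably conclude that, among children of this generation in England and Wales, those who were abused or neglected have about two and a half times the odds of childhood ADHD, at the same sex, IQ and socioeconomic status. Values from roughly 1.7 to 3.7 are compatible with the data. Clustering handles the twins' relatedness, and the association should broadly carry over to singletons. Report it as an association, since this model does not establish which came first or whether maltreatment causes ADHD.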